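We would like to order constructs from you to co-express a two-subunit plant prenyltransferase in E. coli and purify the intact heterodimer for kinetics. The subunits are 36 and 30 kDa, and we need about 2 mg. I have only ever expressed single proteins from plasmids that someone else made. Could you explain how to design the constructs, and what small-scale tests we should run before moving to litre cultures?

I can't supply constructs, but a gene synthesis company can build this one. I'd order both genes, codon-optimised for E. coli, in pETDuet-1, which gives each its own T7 promoter and ribosome binding site on one plasmid.

- Remove any plastid transit peptides, using TargetP and an alignment with characterised homologues, because they often make the protein insoluble.
- Put a TEV-cleavable N-terminal His6 tag on just one subunit, in the first cloning site. If one is noncatalytic, as in heteromeric geranyl diphosphate synthases, tag that one, so active homodimers of its partner wash away.
- Leave the second gene untagged, and check that both are in frame with start and stop codons.
- Order each subunit alone too, as controls.

For the small-scale tests, transform BL21(DE3) and grow 50 mL cultures in LB with 100 µg/mL carbenicillin.

- Induce at an OD600 of about 0.6 with 0.1 or 0.5 mM IPTG, comparing 18 °C overnight with 30 °C for four hours.
- Lyse in 50 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol, 5 mM MgCl2 and 20 mM imidazole. Bind to 50 µL of nickel resin, wash, and elute with 250 mM imidazole.
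- Run total, soluble and eluted fractions on a 12% gel, looking for both bands in roughly equal amounts in the eluate.
- Assay activity against an empty-vector preparation, since E. coli has its own prenyltransferases.

Scale up once you have both subunits and activity. Recovering 50 µg from 50 mL suggests about 1 mg per litre, so grow 4 litres to cover losses. Finish with size exclusion, expecting about 66 kDa, or 132 kDa if it forms a heterotetramer, as some do.

If a subunit is insoluble, try a different transit peptide boundary or an MBP fusion. If the tagged subunit is in excess, add a Strep-tag to its partner for a second affinity step.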